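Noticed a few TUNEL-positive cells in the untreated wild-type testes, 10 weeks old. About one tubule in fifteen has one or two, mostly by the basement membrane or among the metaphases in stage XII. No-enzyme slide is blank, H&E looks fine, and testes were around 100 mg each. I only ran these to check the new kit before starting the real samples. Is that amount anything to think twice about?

No, that's normal for a healthy adult mouse testis. Some germ cells die in every round of spermatogenesis, and you're seeing them in the expected places. Those by the basement membrane are usually surplus spermatogonia or early spermatocytes, and those in stage XII are spermatocytes eliminated at the meiotic divisions. One or two cells in about 7% of tubules is an ordinary baseline, and your weights and histology agree.

With the no-enzyme slide blank, it also shows that the kit picks up real, scattered cell death with little background, so go ahead with the real samples.

Keep the fixation, proteinase K time and development or exposure the same, since these shift the counts. Include a section from one of these blocks in every run as a reference, along with the no-enzyme control. Score at least 100 round tubule cross-sections per animal, blind to group, and report both the percentage of positive tubules and positive cells per tubule, using the mouse as the replicate. Note the stage where you can, because a chance excess of stage XII tubules can nudge the count up.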